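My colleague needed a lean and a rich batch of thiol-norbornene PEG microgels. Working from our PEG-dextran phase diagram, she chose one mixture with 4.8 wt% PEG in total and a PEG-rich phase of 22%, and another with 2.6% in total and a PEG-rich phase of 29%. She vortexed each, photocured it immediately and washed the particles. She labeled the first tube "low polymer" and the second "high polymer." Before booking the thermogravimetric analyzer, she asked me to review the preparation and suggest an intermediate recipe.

The usual approach assigns each droplet its tie-line's PEG-rich composition, which assumes an equilibrium that freshly vortexed mixtures need not have reached. Mixing seems to partly homogenize the phases, so pellet content follows overall PEG concentration, P. Her labels are therefore probably backwards.

I would first rebuild the series around P, using 2.4, 3.6 and 5.0 wt%. At least a twofold span is advisable because the response is less than proportional. The diagram should guide the dextran dose, keeping every mixture comfortably biphasic with the dextran-rich phase in excess. Sharing a tie-line is fine.

Next, she should standardize a brief interval between vortex and lamp. Standing for over half an hour can raise polymer content appreciably, and an hour may leave almost nothing to collect.

She should then analyze washed, swollen, identically packed pellets, taking the loss at about 350–425 °C over the wet mass. A straight line against P, with an intercept, lets her interpolate any intermediate recipe. Because pellets hold water between particles, these values understate the concentration inside a microgel.

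As a control, she should make two batches at equal P on different tie-lines. Similar pellets support the design, whereas pellets that track the endpoints suggest a process closer to equilibrium.

For stiffness, she also needs the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb are the PEG levels in the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio. Higher P tends to stiffen particles and higher VR to soften them. She should vary dextran at fixed P, regress modulus on both predictors, test omitted formulations and confirm noisy particle measurements by annealed-scaffold rheology.

Support for this rule is narrow. Beyond 2.2–5.3% PEG and about 22–39% dextran she must recalibrate, and slow gelation, microfluidic droplets or pre-equilibrated phases may behave differently.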